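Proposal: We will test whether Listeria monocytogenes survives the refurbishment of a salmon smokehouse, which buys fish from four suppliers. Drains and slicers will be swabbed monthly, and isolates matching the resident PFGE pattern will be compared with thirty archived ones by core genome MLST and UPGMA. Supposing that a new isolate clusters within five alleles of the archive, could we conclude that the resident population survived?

Review: The inference runs from a small distance to a particular origin, among candidates already chosen for being alike. When a lineage occupies several premises, the differences between premises can be no larger than those within one. Joining the most similar isolates first can then mix separate histories.

Here a supplier could carry a near relative of the resident strain and deliver it afresh. Five alleles would fit either survival or reintroduction, so the error would be to condemn a successful refurbishment while overlooking incoming fish. Such misplacement can occur in outbreak typing, and is worth checking for here.

Please base the conclusion on ancestry, since neither a cutoff nor UPGMA reliably excludes so close an outsider. Include PFGE-matched isolates from suppliers and unconnected plants, plus an outgroup of the same sequence type with another pattern. Combine assembly-based and assembly-free allele calls, build a neighbor-joining tree, and root it on the outgroup. Survival is supported if the new isolate falls within the archive's clade while the comparison isolates stay outside. Confirm that arrangement by whole-genome MLST or SNPs before reporting it.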